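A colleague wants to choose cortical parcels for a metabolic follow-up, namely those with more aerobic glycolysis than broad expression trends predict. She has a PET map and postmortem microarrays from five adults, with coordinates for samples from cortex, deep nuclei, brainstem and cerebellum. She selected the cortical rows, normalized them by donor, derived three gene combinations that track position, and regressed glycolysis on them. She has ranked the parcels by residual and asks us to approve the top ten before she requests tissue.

Hold the request until the gradients have been refitted on the whole brain. A residual contains whatever the predictors missed, so poorly estimated gradients can make an ordinary parcel look exceptional. Cortical expression is fairly uniform, and its trends may be segments of brain-wide axes. The discarded samples supply contrasts that help identify those axes.

1. Restore all structures and correct donor effects across them together. Normalizing each structure separately would erase the contrasts.
2. Put centered expression in X and standardized (|x|, y, z) in Y. The absolute value pools hemispheres.
3. Fit partial least squares (PLS), choosing the component count by repeated tenfold cross-validation of coordinate prediction on 70% of samples. Test on the remainder, and also hold out whole donors. Expect about three components.
4. Refit on every sample and calculate T = XR, where R is the fitted rotation matrix. Look for roughly rostral-caudal, dorsal-ventral and medial-lateral patterns.
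5. Only now select cortex. Interpolate its scores onto the surface by distance weighting, tuning the smoothing on held-out scores. Average scores and glycolysis within identical parcels.
6. Fit glycolysis = b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error.
7. Repeat with cortex-only PLS and bootstrap the difference in R². Add spin tests and a coordinates-only baseline, because smooth maps can agree through position alone.
8. Refit on genes shared with an independent adult dataset, apply the model there, and correlate regional scores between datasets.

The seventh step matters because evidence for the whole-brain advantage is limited, and some of the gain may come from having more samples. If the advantage holds here, rank the parcels by the new residuals. Those that stay near the top are better candidates for tissue, while those that drop may have reflected trends the first model missed.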